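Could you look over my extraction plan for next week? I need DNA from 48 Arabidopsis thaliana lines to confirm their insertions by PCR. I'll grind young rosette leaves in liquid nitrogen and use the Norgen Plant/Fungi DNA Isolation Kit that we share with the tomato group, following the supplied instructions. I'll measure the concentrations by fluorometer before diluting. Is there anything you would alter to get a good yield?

Lyse the frozen powder as the instructions say, for 10 minutes at 65°C. That incubation does reduce this kit's yield from young leaves of tomato, squash, melon and watermelon, so the group you share it with has reason to lyse at room temperature. Your leaves are Arabidopsis, in which the two temperatures give no detectable difference in yield. You have no lost DNA to win back by changing it.

1. Bring the heating block to temperature before taking out the tissue.
2. Keep each sample within the kit's input limit, grind it finely, and add lysis buffer before it thaws.
3. After the heated incubation, carry out the clearing, binding and washing steps as written.
4. Elute all the lines in the same volume and take your fluorometer readings.
5. Dilute to a common working concentration, and include wild-type and no-template controls in the PCR.

There is no need to spend columns comparing temperatures for this job. Run all 48 lines by the standard protocol.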